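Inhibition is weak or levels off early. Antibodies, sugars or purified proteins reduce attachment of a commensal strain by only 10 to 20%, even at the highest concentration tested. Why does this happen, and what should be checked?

Most often, the strain attaches by several routes and the inhibitor blocks only one. Commensals commonly combine protein adhesins, polysaccharides and nonspecific surface interactions, so a plateau at 10 to 20% can be the true contribution of that target. A curve that is still rising suggests insufficient active inhibitor instead. First confirm that the effect exceeds both run-to-run noise and a matched control, such as nonimmune IgG or an irrelevant sugar or protein.

Then check the following, starting with the easiest.

- Background binding may be hiding a larger effect. Include wells without cells, use fully confluent monolayers, and block with BSA or improve washing if bacteria stick to plastic.
- The assay may be saturated. Titrate from about 1 to 100 bacteria per cell, work in the linear range, and shorten contact to 15 to 30 minutes. Look for clumps, which attach as a unit.
- The inhibitor may be arriving too late. Preincubate for 30 to 60 minutes, putting anti-adhesin antibodies and sugars with the bacteria, and purified adhesins with the host cells. Keep them present during attachment.
- The reagent may compete poorly. Confirm that antibodies stain intact bacteria and that proteins bind host cells. Simple sugars often need 10 to 100 mM, with an osmotic control, and multivalent glycoconjugates may work better. Use Fab fragments if IgG agglutinates the bacteria.
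- The target may be scarce or masked by capsule. Compare surface staining across growth phases and media.
- A full-length purified adhesin may also bind the bacteria and bridge them to host cells, which could offset inhibition. How often this happens is unknown, so check binding to intact bacteria by flow cytometry. If it binds, compete with a fragment verified to bind only host cells, running the full-length protein alongside.

The most informative next experiment is to test inhibitors singly and together at a low inoculum with short contact. Greater inhibition in combination, with each at its plateau, supports separate routes. Improvement in the single treatments suggests that the original conditions were too demanding.

If inhibition stays small, test a deletion or knockdown with complementation, or use coated beads to show binding directly. Treating the bacteria with protease or periodate, with viability controls, can suggest whether the remaining attachment depends on protein or carbohydrate.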